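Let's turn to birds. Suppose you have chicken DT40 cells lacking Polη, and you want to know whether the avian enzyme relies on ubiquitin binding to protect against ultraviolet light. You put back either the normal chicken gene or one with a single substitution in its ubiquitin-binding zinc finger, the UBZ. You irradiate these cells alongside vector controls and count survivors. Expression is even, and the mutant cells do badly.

Declare ubiquitin binding essential now, and you may be mistaking the harm of a damaged domain for the cost of losing it. In human Polη, UBZ point mutants can accumulate poorly on chromatin, yet a nuclear-targeted truncation without the domain gets there and rescues much better. We don't know why, and chicken needs its own test.

So remove the function a second way. Use an alignment to find the equivalent of human residues 1–511, append a nuclear localization signal, and confirm folding and polymerase activity. Pair it with full-length protein mutated in the terminal PCNA-binding box. Then disable the remaining PCNA-binding boxes in both, because they can cover for the UBZ. Blot chromatin fractions from every line, before and after irradiation.

From doses giving 37% survival, compute lost rescue as (normal − construct)/(normal − vector). If the point mutant is scarce on chromatin and loses more than the truncation, take your estimate from the truncation against its partner. Remember that it remains approximate, because the missing tail carries other binding and regulatory sites.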